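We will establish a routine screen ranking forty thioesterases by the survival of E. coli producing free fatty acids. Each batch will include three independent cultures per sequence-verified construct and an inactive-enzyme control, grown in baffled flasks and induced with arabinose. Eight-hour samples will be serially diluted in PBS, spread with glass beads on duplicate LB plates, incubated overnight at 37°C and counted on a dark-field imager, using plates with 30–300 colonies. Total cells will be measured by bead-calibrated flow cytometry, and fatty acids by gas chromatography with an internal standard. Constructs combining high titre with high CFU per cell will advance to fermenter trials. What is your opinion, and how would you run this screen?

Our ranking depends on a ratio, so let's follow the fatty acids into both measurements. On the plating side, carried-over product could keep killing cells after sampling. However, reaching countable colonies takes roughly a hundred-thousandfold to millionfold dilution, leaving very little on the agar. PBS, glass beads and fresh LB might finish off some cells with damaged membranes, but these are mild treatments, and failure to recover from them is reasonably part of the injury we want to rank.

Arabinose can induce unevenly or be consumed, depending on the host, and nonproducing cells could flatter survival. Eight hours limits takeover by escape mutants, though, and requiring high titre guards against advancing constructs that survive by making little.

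In the denominator, fatty acid particles could resemble cells, but routine cytometer gating should remove much of that background. The numerator has a less visible assumption: does a missing colony after one night mean that a cell failed to recover, or only that it has not recovered yet?

Dilution removes the fatty acid but does not undo the damage. Injured cells commonly pause before dividing, so some survivors may still be too few in number at their spot for even a dark-field imager to see. Because our enzymes differ in output and product chain length, that pause could differ between constructs. We would then be ranking a mixture of survival and recovery speed, and might reject a good producer whose cells are alive but slow to restart. Replication cannot remove this bias, and the inactive control has no such injury to expose it. Nor can we assume that one extra day is enough, since we do not know the longest delay.

I would therefore let the plates set the endpoint. Mark the overnight colonies, keep several dilutions at room temperature protected from drying, and recount daily, allowing about a week and requiring two days without new colonies in every strain. We should choose fermenter candidates by titre and plateau CFU per cell, recording time to plateau separately.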